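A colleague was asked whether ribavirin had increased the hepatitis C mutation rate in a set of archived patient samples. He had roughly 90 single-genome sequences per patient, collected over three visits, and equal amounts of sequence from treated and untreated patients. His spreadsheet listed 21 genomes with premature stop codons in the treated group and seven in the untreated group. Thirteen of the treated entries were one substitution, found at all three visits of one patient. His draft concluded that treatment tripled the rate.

Most people would start by comparing 21 with seven, as he did. That comparison assumes that every stop kills its genome and must therefore be new. Defective genomes can nevertheless be propagated, probably because intact neighbours in the cell supply the missing proteins. Thirteen matches across one patient's visits point to a single ancestor, since ordinary copying errors would almost never coincide among 90 genomes.

He should first look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If editing is present, its target sites need their own rate, and their repeats should be combined only with evidence of common descent.

For the remaining sites, he should pool each patient's visits and count each distinct stop once, keeping different patients and founder lineages apart. Each group's rate is 3N/T, where N is the event count and T is the number of possible stop-creating substitutions in all its genomes, duplicates included.

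If there is no editing and nothing else repeats, the comparison becomes nine against seven. That is well within Poisson noise, so these data neither establish nor exclude a drug effect. The raw counts belong in a sensitivity analysis.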